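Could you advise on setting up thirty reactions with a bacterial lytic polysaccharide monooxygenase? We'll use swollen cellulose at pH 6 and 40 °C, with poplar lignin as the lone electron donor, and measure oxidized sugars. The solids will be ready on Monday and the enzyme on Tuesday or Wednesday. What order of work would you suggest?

That gap could leave part of your mixture made up and waiting, and prepared material often deteriorates unnoticed. White cells in cattle blood, for instance, start dying within hours despite refrigeration.

Your slurry could age too, by another route. With wheat-straw lignin and a fungal enzyme, a warm day's premixing with cellulose can lower yield, with nothing removed and no known explanation. Soaked, washed lignin may hardly work. If yours follows suit, the enzyme would look falsely weak.

Weigh the lignin on Monday, but leave it dry. Once the enzyme is ready, combine it with buffer, cellulose and 10 mg/mL lignin in one sitting. Findings differ between groups, and your system is untested, so check replicate premixed tubes against fresh ones before relying on any advance mixing.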